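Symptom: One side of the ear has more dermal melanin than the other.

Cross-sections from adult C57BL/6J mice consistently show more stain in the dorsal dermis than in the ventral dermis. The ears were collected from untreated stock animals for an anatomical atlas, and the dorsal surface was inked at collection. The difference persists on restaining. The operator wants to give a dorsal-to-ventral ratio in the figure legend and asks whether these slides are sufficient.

Diagnosis: A ratio between faces misleads when one face has been repeatedly irradiated with UVB and the other stands in for its baseline. Shaded dermis can then lose melanin as exposed dermis gains it, which exaggerates the response and makes sham animals necessary. These ears came from untreated stock. Neither face has an exposure to respond to, and the difference between them is itself the quantity wanted. The ordinary paired comparison is correct.

Action: Use the existing slides as follows.

1. Confirm orientation from the ink, and choose sections from a consistent position along the ear. Exclude folded, torn or obliquely cut tissue.
2. Image both faces under the same illumination and apply the same threshold. Check the resulting mask against the image by eye.
3. Outline the dermis on each side of the cartilage, keeping the epidermis separate. Treat hair follicles the same way throughout.
4. Record melanin-positive area per millimeter of ear length along with area fraction. The first describes amount and the second describes density, so they may disagree if one dermis is thicker.
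5. Average the sections to obtain one dorsal and one ventral value for each mouse. The number of mice is the sample size.
6. Take the logarithm of each animal's dorsal-to-ventral ratio, calculate the mean and its confidence interval, and convert back. If ventral values are close to zero, use paired differences instead.

Reporting: Describe the result as the normal difference between faces, and state the age, sex and region sampled. No additional control group or correction is required.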